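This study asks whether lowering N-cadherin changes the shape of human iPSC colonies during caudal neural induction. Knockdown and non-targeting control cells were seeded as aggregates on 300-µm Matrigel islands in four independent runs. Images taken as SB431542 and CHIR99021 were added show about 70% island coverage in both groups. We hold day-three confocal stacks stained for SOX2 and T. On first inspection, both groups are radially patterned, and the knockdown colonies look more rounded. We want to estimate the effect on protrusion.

Score every colony's shape in confocal side views, with group labels hidden. Classify a localized rise above a flat base as a protrusion, a curve spanning the colony as a dome, and anything else as other. Measure protrusion height from the top of the surrounding base.

Domes with correct markers can result simply from inducing islands that are already full, which would confound the comparison if one group had reached confluence first. Here both groups began at about 70% coverage, so that explanation is excluded and the ordinary comparison is appropriate.

For each run and group, divide protruding colonies by all colonies scored. Subtract the control fraction from the knockdown fraction within each run, and report the mean of the four differences with its 95% confidence interval. Treat runs as the replicates. Compare height among protruding colonies in the same way, where both groups have them.

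Report SOX2 and T patterning as a separate outcome. Interpret a consistent fall in protrusion frequency as an effect of the knockdown on shape, even if patterning is preserved.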